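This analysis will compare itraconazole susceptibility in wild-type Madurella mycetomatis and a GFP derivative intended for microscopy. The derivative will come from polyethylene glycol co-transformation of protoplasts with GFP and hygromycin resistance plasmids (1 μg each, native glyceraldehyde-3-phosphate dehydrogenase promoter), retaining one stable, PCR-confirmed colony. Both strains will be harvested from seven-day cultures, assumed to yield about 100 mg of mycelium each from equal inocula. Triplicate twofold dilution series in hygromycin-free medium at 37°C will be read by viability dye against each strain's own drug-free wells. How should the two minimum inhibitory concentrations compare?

The two minimum inhibitory concentrations should be the same, or within one twofold dilution, which is the ordinary resolution of the assay.

Itraconazole inhibits sterol 14α-demethylase and so blocks ergosterol synthesis. GFP has no role in that pathway, and the resistance marker encodes a phosphotransferase that inactivates hygromycin without acting on azoles. Hygromycin is absent from the test medium, so it adds no stress to the derivative.

Constant GFP production or a disruptive insertion could in principle weaken the labelled strain, but it would have to alter growth substantially to shift an endpoint on a twofold scale. Equal inocula yielding about 100 mg each after seven days argue against such a burden. Reading each strain against its own drug-free wells also cancels modest differences in growth or dye conversion. An insertion that changed azole susceptibility while sparing growth would have to hit one of relatively few genes among thousands, which is unlikely in a single colony.

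We will apply the same inhibition threshold to both strains, take the lowest concentration meeting it in each series, and compare the medians of the triplicates. Identical or adjacent values will be read as unchanged susceptibility, and only a reproducible shift of fourfold or more will count as a difference. The expected agreement will support using the GFP derivative as a stand-in for the wild type in microscopy of itraconazole responses.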